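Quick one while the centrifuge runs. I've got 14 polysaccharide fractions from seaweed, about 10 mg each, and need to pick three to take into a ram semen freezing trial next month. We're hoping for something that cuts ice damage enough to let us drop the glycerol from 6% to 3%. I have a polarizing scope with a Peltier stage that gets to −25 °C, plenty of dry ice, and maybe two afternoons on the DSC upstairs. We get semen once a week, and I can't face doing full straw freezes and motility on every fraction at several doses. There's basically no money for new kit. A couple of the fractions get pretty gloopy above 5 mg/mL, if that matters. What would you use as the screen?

I'd use a sucrose sandwich assay for ice recrystallization inhibition, which suits your stage and uses very little material.

- Make each fraction up at 1 mg/mL in your extender's buffer with 30 to 45% sucrose, omitting yolk or milk. That avoids the gloopy range.
- Seal about 2 µL between coverslips with oil, freeze on a metal block on dry ice, and transfer quickly to the precooled stage.
- Hold at −8 °C and photograph at 5 and 30 minutes, comparing crystal growth across three slides each.
- Include a blank and a positive control, such as 1 mg/mL PVA.

Retest the best five at 0.25, 0.5 and 2 mg/mL with 3% glycerol, including in the blank. If everything looks alike, try splats in saline on the same cold block, also annealed at −8 °C. Run those with and without washed sperm at your straw density, blanks included, because a polysaccharide that is inactive alone may inhibit recrystallization with cells present. That may not hold for sperm, but keep any fraction that clearly beats the sperm-only blank. I'd skip the DSC, since it says little about recrystallization.

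Ice activity doesn't guarantee that a fraction can replace glycerol, so use one collection to check those five at one dose, unfrozen, for motility and clumping after two hours at 5 °C. Take the best three forward against both 3% and 6% glycerol alone.

Reserve 7 mg of each now, since twenty 0.25 mL straws at 1 mg/mL will use 5 mg.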